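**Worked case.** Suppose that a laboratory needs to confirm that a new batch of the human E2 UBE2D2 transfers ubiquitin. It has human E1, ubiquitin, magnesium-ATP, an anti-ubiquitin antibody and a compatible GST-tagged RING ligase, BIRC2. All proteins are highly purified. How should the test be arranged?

The obvious design compares a protein with its absence, which can mistake a generic effect for a specific one. In yeast with disturbed lipid synthesis, for example, clumping that seems peculiar to α-synuclein also occurs with an inert membrane-anchored protein.

For that mistake to occur here, conjugates would have to form without the E2's chemistry. They can with truncated GST-HUWE1, a HECT ligase that may give a smear with an unchargeable E2 variant, and so demands a dead-E2 control and a thioester assay. BIRC2, however, is a RING ligase. It has no ubiquitin-carrying cysteine and works by promoting discharge directly from the E2. An inactive batch would give it nothing to work with.

The ordinary design is sufficient. Incubate the complete mixture alongside reactions lacking E1, E2, ligase or ATP, and blot reduced samples. Accept the batch if the smear appears only in the complete reaction.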